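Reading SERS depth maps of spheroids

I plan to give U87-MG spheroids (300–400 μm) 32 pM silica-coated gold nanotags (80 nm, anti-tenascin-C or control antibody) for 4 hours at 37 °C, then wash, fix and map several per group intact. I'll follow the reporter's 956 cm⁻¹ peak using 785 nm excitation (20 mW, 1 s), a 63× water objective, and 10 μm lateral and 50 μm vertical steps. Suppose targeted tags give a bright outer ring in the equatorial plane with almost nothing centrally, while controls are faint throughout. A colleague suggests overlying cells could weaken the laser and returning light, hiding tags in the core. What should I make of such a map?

The map most likely means what it appears to mean: the antibody increases tag retention in the outer cell layers, and few tags reach the core in four hours.

Your colleague is right that cells scatter both the laser and the returning light. For that to create the ring, however, the loss would have to be far greater at the centre than in the ring itself. In a spheroid 350 μm across, the centre lies beneath 175 μm of cells, but an equatorial point just 30 μm inside the edge already lies beneath about 100 μm. Much of the ring is therefore seen through substantial tissue. At 785 nm, where cells absorb little, the extra 75 μm might cost roughly a few-fold in signal. An evenly loaded spheroid would then fade gradually towards a dimmer centre, and would be unlikely to drop from bright to background within a few lateral steps. Your stack will also include the plane 50 μm above the equator, whose centre lies at a depth similar to the ring's inner edge, giving you a nearly depth-matched comparison.

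A shell is also what transport predicts. Particles of 80 nm move slowly through narrow, matrix-filled spaces between cells, and binding or uptake holds them near where they enter. Penetration of a few tens of micrometres is a reasonable rough expectation. Control spheroids have the same optics, so attenuation cannot explain their fainter rims.

Report antibody-dependent peripheral accumulation with limited penetration, and measure the ring's width from the lateral profiles, since the vertical steps are too coarse. Describe the core as below detection, because the rim-to-core intensity ratio is not an exact concentration ratio.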